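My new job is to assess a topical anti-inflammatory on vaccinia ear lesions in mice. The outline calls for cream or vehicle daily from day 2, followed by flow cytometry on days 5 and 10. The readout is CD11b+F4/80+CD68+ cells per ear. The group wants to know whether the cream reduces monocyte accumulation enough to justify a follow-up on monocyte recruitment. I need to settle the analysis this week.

The follow-up depends on which cells the cream affects, and this readout cannot tell me. Ly6G+ cells share F4/80 and CD68 staining with monocytes in day 5 vaccinia-infected ears, though that may not hold for every strain. They also accumulate later, so I should expect different mixtures at my two harvests.

Suppose the cream reduced only the Ly6G+ cells. My total would fall, and we would chase a monocyte effect that did not exist. If monocytes fell while Ly6G+ cells rose, I might see no change at all. The subsets differ in iNOS, type I interferon and reactive oxygen production, so those outcomes are not interchangeable.

I'll add Ly6C and Ly6G (1A8), take live CD11b+ singlets without CD19, CD90 or NK1.1, and split them before looking at F4/80 and CD68. Counting beads will give me numbers per ear, since percentages can shift when only the other subset changes. Each subset gets its own comparison with vehicle on each day.

I will recommend the monocyte follow-up only if the Ly6C+Ly6G- count itself falls.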